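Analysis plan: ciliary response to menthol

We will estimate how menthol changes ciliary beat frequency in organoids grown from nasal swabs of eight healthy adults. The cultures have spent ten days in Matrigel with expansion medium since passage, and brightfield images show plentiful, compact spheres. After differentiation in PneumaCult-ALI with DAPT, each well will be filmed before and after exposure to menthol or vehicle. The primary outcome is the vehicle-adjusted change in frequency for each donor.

We will first open the lumens with four days in growth-factor-free Advanced DMEM/F-12, containing only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed on day 2. Cilia face inward, so solid nasal organoids switched directly may leave almost no beating to analyze. Complete PneumaCult-ALI with 10 µM DAPT will follow, renewed every other day, with beating expected 6–10 days later. Because support is qualitative and results differ between laboratories, we will verify lumen enlargement and compare the fraction of all organoids beating against directly switched wells before dosing.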